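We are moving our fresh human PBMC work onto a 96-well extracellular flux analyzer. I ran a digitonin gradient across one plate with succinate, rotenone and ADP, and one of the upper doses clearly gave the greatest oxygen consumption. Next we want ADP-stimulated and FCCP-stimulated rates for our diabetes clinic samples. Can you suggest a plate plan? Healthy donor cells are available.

Carrying that winning dose forward could understate uncoupled capacity and make healthy mitochondria look defective. With succinate and ADP, the PBMC response to digitonin is biphasic, and its maximum is too harsh for a full assay.

Devote the next plate to healthy cells, matching the clinic's handling delay and staying within 24 hours. Hold cell number and volume constant, and give each column one dose below your peak. The usual chamber range of 3–6 µg/million cells has limited support and may not transfer to wells, so spread the doses widely.

Allow about 15 minutes with digitonin, pyruvate and malate. Inject ADP, glutamate and succinate to measure coupled capacity (P), then FCCP to measure uncoupled capacity (E). Vary FCCP between rows to find its optimum, and leave out oligomycin. Finish with rotenone and antimycin A, subtracting that background throughout.

Select the column where E and P are both high and nearly equal. Sparse permeabilization holds P down, while surplus detergent cuts E and then P too. Retest odd patient ratios at adjacent doses, since disease may truly limit phosphorylation.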